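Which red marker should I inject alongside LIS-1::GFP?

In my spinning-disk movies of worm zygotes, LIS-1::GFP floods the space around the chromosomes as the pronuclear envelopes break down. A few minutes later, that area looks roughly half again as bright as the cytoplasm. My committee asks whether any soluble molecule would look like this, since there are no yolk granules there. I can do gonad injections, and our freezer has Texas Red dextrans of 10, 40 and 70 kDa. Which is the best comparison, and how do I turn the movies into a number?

I would order fluorescent polyethylene glycol (PEG) instead, because the chemistry of the marker matters more here than its size.

Dextran gathers in the spindle region of C. elegans embryos once the envelope opens, and different sizes do so almost together. PEG and free fluorescent proteins do not, so you cannot assume that bright dextran just reflects missing yolk. Your signal is only about 1.5-fold. Divide it by a marker that gathers equally well and you get one, which would wrongly suggest that nothing happened.

Buy a nonreactive PEG with a red dye such as rhodamine. It must be large enough to stay out of intact pronuclei. Since PEG is bulkier than folded protein, 20–40 kDa is a first guess for a protein around 70 kDa. Allow at least three hours after gonad injection.

Begin with embryos carrying only the marker. The spindle-to-cytoplasm ratio should climb from a low value and flatten near one. If it goes well past one, try another dye or polymer. Check the plateau against separate embryos expressing free GFP, but ignore GFP's timing, since it enters intact nuclei.

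For the two-color movies, set time zero at PEG entry, mask the centrosomes, and measure mean spindle intensity in every frame. Divide each channel by its own whole-embryo mean from before pronuclear growth to obtain N. If you started filming too late, divide both by their same-frame cytoplasmic values. Plot the two traces, and after PEG has leveled off, compute E = N_LIS-1/N_PEG. An E above one means more than passive entry. Show your committee both N and E, and suspect the marker if they disagree substantially.

This will not prove specific binding, given that even dextran accumulates. Also, the polymer difference is unexplained and thinly documented, and the size estimate and ratio are not validated standards. Your marker-only embryos are how you check the reference in your hands.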